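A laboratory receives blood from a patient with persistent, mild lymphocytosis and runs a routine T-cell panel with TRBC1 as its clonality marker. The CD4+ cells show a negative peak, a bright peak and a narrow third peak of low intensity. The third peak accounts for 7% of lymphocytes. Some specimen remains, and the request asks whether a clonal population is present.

Most people would first draw a gate around the third peak and call its uniform staining clonal.

**Question 1. Why does that fall short?**

Cells chosen for similar intensity must look alike, so the argument is circular. Moreover, TRBC1-only staining frequently generates artefactual dim peaks, in benign as well as malignant specimens.

**Question 2. What can be reported today?**

State that a TRBC1-dim subset makes up 7% of lymphocytes, may be an artefact and is indeterminate for clonality. Recommend dual TRBC1/TRBC2 staining. Do not count these events as positive or negative, or name them a clone of uncertain significance. A clone remains possible but unproven.

**Question 3. How is the matter resolved?**

Stain both isoforms together, exclude γδ cells, and gate at least 200 events by markers such as CD5, CD7 and CD26. Check that background T-cells resolve into two groups. A TRBC2-to-TRBC1 count ratio outside 0.18 to 5.7, verified on local controls, indicates restriction. Weak surface CD3 or TRBC calls for cytoplasmic staining. Without TRBC2, consider Vβ analysis or TCR gene rearrangement testing if clinically justified.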